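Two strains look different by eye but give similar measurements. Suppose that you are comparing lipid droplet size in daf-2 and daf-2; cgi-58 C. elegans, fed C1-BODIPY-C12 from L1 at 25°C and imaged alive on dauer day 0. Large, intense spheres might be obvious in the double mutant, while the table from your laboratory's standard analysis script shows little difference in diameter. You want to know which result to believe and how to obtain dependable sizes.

The usual approach is to discard the brightest objects as gut granules before measuring anything, and your script may do this automatically. In these animals, that rule removes real lipid droplets. The bright structures in newly formed daf-2 dauers labelled this way are predominantly droplets, and cgi-58 mutants have enlarged ones. A brightness cutoff could therefore be hiding your phenotype.

1. Inspect the mask first. Lay the accepted outlines over a raw image and see whether the intense spheres are missing. Remove any rule that rejects an object for being bright, and reanalyse both strains with identical parameters. This is the most important correction.

2. Verify the labelling. Synchronized L1 larvae should go straight onto dye-containing plates at 25°C. Dye first offered to formed dauers will not be eaten.

3. Verify the timing. Day 0 falls 48 hours after the larvae are placed at 25°C. Droplet size reaches its maximum at about 32 hours and then falls, so stagger the plates if necessary to image both strains at the same age.

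4. Resolve any doubt about identity with glo-4, a mutation that eliminates gut granules. Image a glo-4 version of the strain in question at the same stage, with the same dye and settings. A pattern that remains owes little to granules. In daf-2 itself, the day 0 pattern does remain.

5. Confirm the size difference by staining fixed siblings with BODIPY or Oil Red O. At 32 hours, during dauer entry, both stains agree with live labelling, including the enlargement in cgi-58 mutants.

Save the revised script under a separate name, because bright puncta in L4 larvae and adults should still be suspected of being granules. For these day 0 dauers, replace the old table with measurements that include the bright spheres as droplets.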